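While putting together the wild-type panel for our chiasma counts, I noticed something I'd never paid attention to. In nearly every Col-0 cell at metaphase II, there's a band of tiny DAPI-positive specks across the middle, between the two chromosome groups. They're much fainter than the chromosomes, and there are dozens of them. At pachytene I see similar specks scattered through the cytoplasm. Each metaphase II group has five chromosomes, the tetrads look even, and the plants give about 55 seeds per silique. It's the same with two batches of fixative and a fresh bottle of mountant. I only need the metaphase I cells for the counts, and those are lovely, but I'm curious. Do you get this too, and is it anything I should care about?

That's the organelle band, and it is a normal feature of Arabidopsis male meiosis. The specks are the nucleoids of mitochondria and plastids, which stain with DAPI because they contain their own DNA. They are scattered through the cytoplasm at pachytene, then gather across the middle of the cell after the first division. Arabidopsis male meiocytes don't build a wall until both divisions are over, so the band lies between the two second-division spindles and is thought to help keep them apart.

Everything you describe fits. Five chromosomes in each group, even tetrads and 55 seeds per silique are what healthy Col-0 should give, and there is no reason to change your fixative or mountant again. It has no bearing on your chiasma counts, so carry on with those metaphase I cells.

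The band is actually handy for staging, because two chromosome groups with a clear band between them tell you that the first division is complete. If you later score mutants for fragmentation, keep a few of these Col-0 images at the same exposure as a reference. Real chromosome fragments are usually brighter and more variable in size than the organelle specks, and are easiest to judge at anaphase I, before the band has fully formed.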